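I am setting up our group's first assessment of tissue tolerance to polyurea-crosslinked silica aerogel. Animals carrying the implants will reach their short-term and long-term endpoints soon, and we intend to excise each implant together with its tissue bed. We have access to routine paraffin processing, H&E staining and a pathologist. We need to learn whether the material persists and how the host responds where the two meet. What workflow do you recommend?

The standard workflow puts sections on Superfrost, silane or poly-L-lysine slides, and its weakness is that none of them holds this aerogel reliably. The implant comes through the processor and microtome, then readily floats away in the early staining steps. What remains can resemble a cyst or a resorbed implant, and the reaction may seem milder because adherent cells have gone too.

Use glass coated with egg albumin, which can keep the material in place all the way to the coverslip.

1. Document each implant at excision, including its presence, size and state, so that you can recognize losses caused by preparation.
2. Fix and embed as normal, adding a block of aerogel that has never been in an animal.
3. Specify egg albumin by name. A general request for adhesive slides is likely to get you one of the unsuitable types.
4. Section at 5 µm and collect more than you need, as the hard implant will not always cut uniformly.
5. Pilot the stain on one specimen and the unimplanted material. The coating advice has little evidence behind it, and failure rates are unknown. Look at each slide while it is still in wax and again when finished. If aerogel is already absent in wax, review cutting and transfer. If it vanishes afterward, resolve adhesion before proceeding.
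6. Stain the batch, and recut onto fresh albumin slides wherever gaps appear. If no material remains, assess the surrounding tissue and enter "not assessable" for the implant and any broken interface. Do not infer degradation from a gap alone.
7. Brief the pathologist on the coating and supply the unimplanted section as a reference for stain uptake, knife marks, darker regions and uneven focus. Explain that the pores lie below optical resolution, so surface contact cannot establish ingrowth.

Run a new pilot if you change the formulation or move to frozen sections or immunostaining.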